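An electrochemist would naturally assume that equal charge makes equal product. But try growing a gel around live bacteria, using an electrode to oxidize a mediator that crosslinks a polymer. With little mediator, charge keeps flowing and hardly any gel appears, probably because the cells get to the oxidized mediator first.

An enzymologist expects more enzyme to give more activity. Yet add plenty of purified oxygenase to a cell extract that supplies its partner proteins, and it can look dead, probably because the surplus ties up those scarce partners. In both cases, something capable seems to fail because its supplies are claimed elsewhere.

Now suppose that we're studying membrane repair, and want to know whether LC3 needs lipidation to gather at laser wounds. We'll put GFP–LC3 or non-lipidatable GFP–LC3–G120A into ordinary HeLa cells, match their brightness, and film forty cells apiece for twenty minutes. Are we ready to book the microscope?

Ask who else wants what our mutant needs. Docking sites at the wound could be the scarce supply, and the cell's own lipidated LC3 could take them, as the bacteria seem to take mediator. We would mistake losing for being unable to bind. And we can't pour in docking sites as we could mediator or partners, so we must remove the rival.

G120A can stay diffuse in infected wild-type HeLa cells yet form puncta in infected ATG5 knockouts, possibly for this reason. Wounds may differ, so check. Film each reporter in both parental and knockout cells, having verified that the knockout makes no lipidated LC3 even with chloroquine. Subtract each group's unwounded baseline. If both reporters reach wounds in the knockout, lipidation isn't required.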